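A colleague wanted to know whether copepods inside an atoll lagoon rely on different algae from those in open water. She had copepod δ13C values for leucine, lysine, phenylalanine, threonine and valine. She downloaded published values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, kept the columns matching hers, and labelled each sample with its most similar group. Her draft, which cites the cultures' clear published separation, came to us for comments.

The separation you cite relied on isoleucine, which you lack. These four groups stay distinct without lysine, but without isoleucine diatoms overlap prasinophytes, potentially erasing your contrast between lagoon and ocean. That evidence comes from one library, so please test it. Fit linear discriminant models to the cultures using your five amino acids, then with isoleucine added, each time subtracting every sample's mean over that panel. Compare how often leave-one-out validation confuses those two groups. If they merge, obtain copepod isoleucine values or report one pooled source.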